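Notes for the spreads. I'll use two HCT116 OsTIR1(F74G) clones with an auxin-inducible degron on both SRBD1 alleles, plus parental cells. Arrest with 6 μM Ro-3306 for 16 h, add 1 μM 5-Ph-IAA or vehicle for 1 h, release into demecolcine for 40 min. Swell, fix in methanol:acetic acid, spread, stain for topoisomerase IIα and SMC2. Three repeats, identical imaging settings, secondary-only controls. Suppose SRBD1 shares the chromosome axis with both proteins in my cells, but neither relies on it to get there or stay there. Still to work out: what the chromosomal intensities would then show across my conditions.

What I'm measuring is antibody bound to whatever topoisomerase IIα and SMC2 survive swelling and fixation. Sharing an axis with SRBD1 doesn't make either signal depend on it.

Could fixation hide something? Methanol:acetic acid extracts proteins and can damage epitopes, but axial staining for these scaffold proteins can survive it, and every sample gets the same treatment. A false difference would require depletion to change extraction selectively, which I have little reason to expect. Clear axes in vehicle cells, absent from secondary-only slides, would show that I'm reading more than background.

Could shape mimic a loss? If depletion loosens chromosomes, the same protein spreads over more pixels. A 20% larger area would lower mean intensity by about 17%, but should leave the background-subtracted total largely unchanged. I'll therefore integrate over whole chromosomes at comparable stages.

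With neither protein relying on SRBD1, I expect both to remain axial, with essentially equal integrated intensities after 5-Ph-IAA and vehicle in both clones and in parental cells. Treated-to-vehicle ratios should sit near one, even if baselines differ a little between lines. Provided SRBD1 really is depleted, that would indicate independent localisation, while leaving open whether it affects either protein's activity.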